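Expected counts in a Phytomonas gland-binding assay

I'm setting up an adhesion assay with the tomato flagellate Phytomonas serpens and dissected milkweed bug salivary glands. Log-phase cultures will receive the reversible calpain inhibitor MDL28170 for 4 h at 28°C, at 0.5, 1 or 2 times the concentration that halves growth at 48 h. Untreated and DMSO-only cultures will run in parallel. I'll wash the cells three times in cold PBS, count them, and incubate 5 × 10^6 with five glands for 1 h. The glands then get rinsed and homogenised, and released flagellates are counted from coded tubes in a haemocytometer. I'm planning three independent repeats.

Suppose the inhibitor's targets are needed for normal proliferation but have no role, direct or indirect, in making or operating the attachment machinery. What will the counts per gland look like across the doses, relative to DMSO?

We can start with what reaches the glands. Because we count after treatment and add 5 × 10^6 cells from every culture, any difference in proliferation has already been removed. The one-hour binding step is too short for division to reopen much of a gap, especially after a reversible inhibitor has been washed out. Our counts should therefore mainly reflect attachment per cell.

Now suppose we saw a misleading decline while the untreated and DMSO controls agreed. Working backwards, the step those controls cannot check is the input count in the drug-treated tubes. If the inhibitor killed cells and we counted intact corpses, we would add fewer cells able to bind and mistake death for an adhesion defect.

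How much death would that take? To halve binding, roughly half the counted cells would have to be dead or incapacitated. Our highest dose is only twice the concentration that halves growth over 48 hours, and we apply it for one-twelfth of that time. Halving the final yield over several generations requires only a modest slowing of division and need not involve any killing. Cells that lyse would also drop out before the count, and widespread immobility would be conspicuous in a live preparation. Substantial hidden killing is therefore unlikely, and checking motility or dye exclusion after the washes would confirm that. The cold washes and homogenisation may lose some cells, but those losses should be similar in every arm.

Given that the targets have no direct or indirect role in attachment, we expect essentially flat counts per gland, at about 100% of the DMSO value at 0.5, 1 and 2 times the growth-inhibitory concentration. Untreated cells should look much the same. There will be scatter from gland size, rinsing and chamber counting, but no consistent downward trend with dose.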